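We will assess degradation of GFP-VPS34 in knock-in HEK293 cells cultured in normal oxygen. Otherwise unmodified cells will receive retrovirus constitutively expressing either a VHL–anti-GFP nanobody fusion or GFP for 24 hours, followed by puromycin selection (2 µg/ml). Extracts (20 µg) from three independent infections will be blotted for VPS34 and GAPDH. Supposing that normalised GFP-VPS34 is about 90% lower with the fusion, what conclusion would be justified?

A reproducible 90% fall will be read as efficient nanobody-directed depletion of GFP-VPS34. Excess VHL fusion could also disturb Cullin 2 and its natural substrate HIF1α, but to explain the result, that disturbance would itself have to remove most VPS34. In normal oxygen, HIF1α is already rapidly degraded, so extra VHL activity would change little. Competition might stabilise some HIF1α, but this is not expected to eliminate VPS34, and any induction of GAPDH would be far too small to create a tenfold drop in the ratio. Both groups share infection and selection. We will therefore conclude that the fusion removes about 90% of GFP-VPS34, consistent with targeted VHL-mediated degradation.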